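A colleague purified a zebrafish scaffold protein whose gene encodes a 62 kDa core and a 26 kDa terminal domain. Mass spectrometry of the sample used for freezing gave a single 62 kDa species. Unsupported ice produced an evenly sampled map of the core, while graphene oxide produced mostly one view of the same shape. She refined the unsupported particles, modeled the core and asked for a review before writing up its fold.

Her routine processing is appropriate. When a protein looks truncated in unsupported ice but whole on graphene oxide, an intact minority may lie hidden, and it is worth removing the dominant partial classes and reclassifying in 2D with more classes. Here, however, the sample weighed 62 kDa before it touched a grid. The terminal domain was already gone, so there are no longer molecules for classification to recover. She should complete the usual map and model validation and report the structure as the core fragment.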